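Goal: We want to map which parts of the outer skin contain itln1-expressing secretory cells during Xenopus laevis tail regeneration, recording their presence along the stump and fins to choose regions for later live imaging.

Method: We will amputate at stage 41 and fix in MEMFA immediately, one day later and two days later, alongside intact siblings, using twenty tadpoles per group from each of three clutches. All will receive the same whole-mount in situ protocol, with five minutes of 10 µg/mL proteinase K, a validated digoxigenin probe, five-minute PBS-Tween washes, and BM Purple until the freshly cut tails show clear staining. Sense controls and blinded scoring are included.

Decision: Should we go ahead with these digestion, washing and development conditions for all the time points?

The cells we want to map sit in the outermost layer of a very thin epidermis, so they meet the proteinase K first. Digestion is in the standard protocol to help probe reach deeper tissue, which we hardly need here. Could healing nevertheless change how well the reagents reach our target between one time point and the next? For an internal tissue it could. Amputation exposes the interior and wound epidermis soon covers it, so conditions chosen on fresh stumps might miss real expression a day later and mimic downregulation. We would then need to calibrate on healed tails.

Our secretory cells, though, face the solution whether the tail is intact, newly cut or regenerating. Freshly cut tails have no meaningful advantage in skin staining and are a reasonable guide for stopping BM Purple. There is no call for longer digestion or washing, and the brief, conventional proteinase K step gives us little reason to fear for fixed epidermis. The probe is validated, sense controls cover background, and we only need to record where positive cells occur.

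We will therefore run every time point under the proposed conditions, developing each clutch's groups together for the same length of time, and use the resulting map to select regions for live imaging.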